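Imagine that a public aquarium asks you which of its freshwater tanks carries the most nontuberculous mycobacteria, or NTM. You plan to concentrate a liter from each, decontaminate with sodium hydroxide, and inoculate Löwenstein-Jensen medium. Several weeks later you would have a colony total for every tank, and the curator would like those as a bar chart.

Your tallest bar needs evidence that its colonies are NTM. In one chloraminated drinking water system, after cetylpyridinium chloride treatment and antibiotic-free culture, MALDI-TOF mass spectrometry confirms most isolates from low-count buildings but under a tenth from the highest-count first draws. We can't assume that figure for tanks on another medium, but anything similar could scramble your chart. So acid-fast stain about twenty random colonies per tank and identify some. If many go unconfirmed, randomly identify at least ten percent and multiply each total by its own NTM share. A shrunken bar doesn't mean NTM are rare, so draw both bars.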